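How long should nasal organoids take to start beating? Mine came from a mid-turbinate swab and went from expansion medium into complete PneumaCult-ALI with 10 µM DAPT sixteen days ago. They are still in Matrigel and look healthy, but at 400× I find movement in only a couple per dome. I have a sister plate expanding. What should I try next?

The usual instinct is to extend DAPT, but look for lumens first. Nasal organoids tend to stay solid, which probably denies their cilia room to form inside.

Hollow out the sister plate with four days in growth-factor-free, inhibitor-free Advanced DMEM/F-12 plus 1% each of GlutaMAX, HEPES and penicillin/streptomycin, changed after two days. With the lumens enlarged, apply your differentiation medium on alternate days. Dense beating should follow within 6–10 days.

Not every lab sees this benefit, so leave one well unpretreated and compare the percentage of all organoids beating.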